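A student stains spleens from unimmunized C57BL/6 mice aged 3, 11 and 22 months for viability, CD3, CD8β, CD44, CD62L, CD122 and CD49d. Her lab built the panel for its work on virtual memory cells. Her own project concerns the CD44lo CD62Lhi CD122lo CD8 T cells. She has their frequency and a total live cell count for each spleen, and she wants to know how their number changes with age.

**When does this panel distort age comparisons?**

It misleads when CD44hi CD122hi CD49dlo cells are all counted as virtual memory. That gate includes Ly49+ regulatory cells, which peak in middle age. Findings vary between labs, so anyone using that gate should check with Ly49 staining.

**Does that affect her count?**

It does not. She is counting naive CD44lo CD122lo cells, and the regulatory cells lie outside her gate.

**How should she proceed?**

She should multiply each frequency among live cells by that spleen's live cell count and compare ages as usual.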